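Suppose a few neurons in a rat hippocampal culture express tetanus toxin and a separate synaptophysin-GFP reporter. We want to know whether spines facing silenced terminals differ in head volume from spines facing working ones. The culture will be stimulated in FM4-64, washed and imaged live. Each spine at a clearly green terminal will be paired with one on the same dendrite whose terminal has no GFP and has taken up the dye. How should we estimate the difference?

Start with how a spine enters each group. Clearly green terminals lose nearly all their intact VAMP2 and recycle few vesicles, so their spines estimate the silenced mean, S. Let A be the active mean, and let f be the fraction of controls that are actually silent. The control mean is then C = (1 − f)A + fS, which gives

S − C = (1 − f)(S − A).

The estimate therefore depends on whether silent terminals can enter the control group. That is a concern when absence of GFP is the only entry requirement, because in sparsely infected cultures of this kind many terminals lacking intact VAMP2 also lack detectable reporter.

Here, however, every control terminal must take up FM4-64 on stimulation. That measures its vesicle recycling directly, and a silent terminal fails the requirement however little GFP it holds. Thus f is effectively zero, and S − C = S − A.

Keep the same-dendrite pairs. Subtract each control volume from its silenced partner's, average within each preparation, and summarize across preparations.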